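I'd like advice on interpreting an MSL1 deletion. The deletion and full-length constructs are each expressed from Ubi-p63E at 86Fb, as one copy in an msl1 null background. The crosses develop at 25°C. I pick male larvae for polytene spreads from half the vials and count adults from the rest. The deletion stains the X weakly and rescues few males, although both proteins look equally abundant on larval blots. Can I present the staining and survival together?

A hasty objection that your spreads and survival counts reflect different protein doses would be mistaken. That worry belongs to experiments in which larvae for spreads grow at 18°C while viability crosses stay at 25°C. Ubi-p63E can give more protein in the cold, unlike GAL4/UAS, and the surplus can conceal a defect. The evidence for this is limited to co-expressed MSL1 and MSL2 at 86Fb.

Your larvae and adults all developed at 25°C, with the same insertion site and copy number, so analyze them in the ordinary way.

1. Image both genotypes with identical settings, and score X staining blind, treating each larva as a replicate.
2. For each cross, divide the number of rescued males by the number in a sister class expected at equal frequency.
3. Compare deletion with full length across independent crosses, and show the blot alongside.

You can report that the deletion impairs both X localization and male rescue at comparable protein levels. No additional temperature series is needed.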